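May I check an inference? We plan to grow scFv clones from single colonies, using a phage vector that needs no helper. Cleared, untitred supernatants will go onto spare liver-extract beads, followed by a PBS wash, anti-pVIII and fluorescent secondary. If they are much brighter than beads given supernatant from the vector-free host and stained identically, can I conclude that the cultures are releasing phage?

You have unknown concentrations and a stain that ignores why something is attached, a combination in which plenty can masquerade as affinity. In a search for binders, high producers could mislead you. There I would suggest adding anti-pVIII before washing, which can suppress that background, probably because free phage take up leftover antibody.

Your question, though, is only whether phage are there. Some of the brightness may well come from nonspecific sticking, but a stuck particle still had to come from the culture, and you have no added helper to account for it. The host-only control covers staining due to medium, bacteria or beads.

So yes, that result would show phage release. Keep your wash where it is and stain as planned.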